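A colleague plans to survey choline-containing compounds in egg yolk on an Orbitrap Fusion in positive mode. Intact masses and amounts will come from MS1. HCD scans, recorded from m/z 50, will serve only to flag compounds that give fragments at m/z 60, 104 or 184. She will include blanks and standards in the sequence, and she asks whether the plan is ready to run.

The setting worth a moment's thought is the HCD first mass. On a Fusion, starting at 50 can give poor spectra for small-molecule precursors above about m/z 250, because fragments beyond roughly five times the start are weak. Evidence for this is sparse, and findings vary from lab to lab. Anyone who needs those heavy fragments should alternate starts of 50 and 85 on a standard near 400, moving to 85 if the heavy ions gain absolute intensity while the lighter ones hold steady.

Here, however, the only fragments being read are at 60, 104 and 184, all below 250. Many of the precursors are heavier, but their masses and amounts come from MS1, which the HCD scan limit does not affect. Even an instrument with this weakness would supply what she needs.

Raising the start to 85 would also remove her marker at 60. She should keep the start at 50 and run the sequence as planned.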